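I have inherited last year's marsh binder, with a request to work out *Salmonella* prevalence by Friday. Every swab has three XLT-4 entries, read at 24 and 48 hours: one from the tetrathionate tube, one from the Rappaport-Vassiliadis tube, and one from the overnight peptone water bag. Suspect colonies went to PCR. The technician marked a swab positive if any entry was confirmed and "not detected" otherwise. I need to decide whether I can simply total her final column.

My first question is what stands behind her negatives. If it were just the two selective broths, I would expect a possible undercount, because both can fail on surface-water *Salmonella* that grows when the pre-enrichment is plated directly.

The peptone water entry is that direct plate, though, and she made one for every swab all year. Anything it recovered is already in her final column. I can total the positives, divide by the number of swabs tested, and report the prevalence without adjustment, listing the three routes in the methods.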